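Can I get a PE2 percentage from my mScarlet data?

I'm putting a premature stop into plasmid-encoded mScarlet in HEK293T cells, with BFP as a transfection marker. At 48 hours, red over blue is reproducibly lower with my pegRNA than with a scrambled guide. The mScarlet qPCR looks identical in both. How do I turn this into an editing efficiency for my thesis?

**Accepted answer**

You'll need amplicon deep sequencing for that. Count reads with just the intended edit, divide by all aligned reads, and show indels separately.

Your fluorescence drop probably overshoots. PE2 contains a nickase, and aiming one at a reporter can cost some protein even when no edit gets written. A scrambled guide misses this, BFP can't be relied on to cancel it, and qPCR can look perfectly normal while it happens.

Rerun both conditions alongside a third, which is your pegRNA with Cas9 H840A lacking reverse transcriptase. Collect DNA and flow data at 48 hours. With red/blue values N (scrambled), K (nickase) and P (PE2), your background is 1 − K/N, and roughly 1 − P/K is tied to editing.

That second formula hasn't been validated. It treats the effects as multiplying, the background as equal for both enzymes, and edited plasmids as nonfluorescent. Check it against your reads across replicates, and let sequencing settle disagreements.

With today's data, write "mScarlet reduction" and explain that editing is unmeasured and probably lower.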